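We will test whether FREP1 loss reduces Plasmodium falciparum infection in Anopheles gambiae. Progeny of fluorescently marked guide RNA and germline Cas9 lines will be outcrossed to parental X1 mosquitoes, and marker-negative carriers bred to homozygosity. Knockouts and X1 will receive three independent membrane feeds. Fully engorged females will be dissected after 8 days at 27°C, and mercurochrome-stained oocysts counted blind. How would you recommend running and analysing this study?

Let's trace what our knockouts inherit besides the mutation. Could Cas9, the guide construct or their markers alter infection? We select marker-negative carriers, so those cassettes have segregated away, which PCR can confirm. They cannot plausibly produce a continuing effect in the homozygous line.

Strain background deserves a little more thought, because susceptibility varies among mosquitoes and breeding to homozygosity can fix other alleles. We are outcrossing to X1 and comparing with X1, which reduces that difference. To mimic a large effect, we would need to retain an influential allele by chance or linkage. That is less likely than a real FREP1 effect, and using several founders, with wild-type siblings or a second allele as confirmation, keeps it small.

We might also see fewer oocysts if knockouts feed poorly. Selecting fully engorged females removes most of that concern, and recording wing length and survival will show any large remaining imbalance.

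So we can run the study as planned. We confirm the disruptive allele, rear both groups at equal density, and feed age-matched females side by side on the same gametocyte culture each time. Roughly 40 to 50 dissections per group per feed is a reasonable target. We analyse prevalence by logistic regression and oocyst counts, including zeros, by negative binomial regression, with feed as a block. We report each feed alongside the overall effects and confidence intervals. A consistent reduction would support the conclusion that FREP1 loss reduces midgut infection at the oocyst stage.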